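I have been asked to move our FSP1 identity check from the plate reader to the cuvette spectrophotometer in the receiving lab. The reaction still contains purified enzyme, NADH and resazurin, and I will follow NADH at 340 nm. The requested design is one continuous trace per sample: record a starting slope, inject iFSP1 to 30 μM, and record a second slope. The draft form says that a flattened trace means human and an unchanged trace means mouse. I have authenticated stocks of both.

I doubt that any sample will give an unchanged trace. The form borrows the behavior of iFSP1 in cells, but my cuvette holds purified protein. With resazurin, mouse FSP1 has an IC50 around 13 μM and human around 0.33 μM. The injection should therefore leave about 30% of the mouse slope and 1% of the human slope. Changing the instrument will not remove that inhibition.

The dose matters most, and I need my own curves to choose it, since those estimates come from one laboratory.

1. I will fix the NADH and resazurin concentrations, temperature and timing, because a change in conditions can shift the IC50.
2. I will run each authenticated stock at doses from 0.01 to 100 μM, stopping short of precipitation and using a fresh cuvette for each dose.
3. I will subtract matching enzyme-free slopes and calculate the ratio of the slope after injection to the slope before. Dividing by the same ratio for a solvent injection will correct for dilution and ordinary slowing.
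4. I will fit fraction remaining = 1/[1 + ([I]/IC50)^h], letting the slope h vary.
5. I will set the injection to the square root of the product of the two IC50s. I expect about 2 μM, leaving roughly 86% for mouse and 14% for human.
6. I will repeat both references on separate days, derive limits, and confirm that the ranges do not overlap. Samples outside both ranges will go for full titration or intact mass.

If the receiving lab insists on keeping 30 μM, I can start with limits of at most 10% remaining for human and 15–50% for mouse. Those limits are unvalidated and give only weak evidence of species, so I would still require a second cuvette at the low dose.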